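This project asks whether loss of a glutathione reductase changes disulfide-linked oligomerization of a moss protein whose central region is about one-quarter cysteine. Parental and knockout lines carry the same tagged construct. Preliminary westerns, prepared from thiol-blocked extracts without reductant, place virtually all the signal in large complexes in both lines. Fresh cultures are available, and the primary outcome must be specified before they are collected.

The primary outcome will be the oligomer fraction remaining after partial reduction. Unreduced lanes cannot separate sparsely bonded complexes from densely bonded ones, and total reduction would turn both into monomer. An intermediate treatment should dismantle the sparsely bonded complexes sooner.

For calibration, extracts made with N-ethylmaleimide will each be exposed to 0, 1, 4, 10 and 30% β-mercaptoethanol in SDS buffer. This provisional range extends far above routine concentrations, which may not fully reduce so cysteine-rich a protein. Protein concentration and exposure time will be constant, with heating at 98°C for ten minutes. The lines will occupy neighboring lanes at each concentration, and transfer will include the wells.

We will compute oligomer/(monomer + dimer + oligomer) and lock in a concentration at which the parental line displays both monomer and oligomer. Independent cultures will then be compared at that concentration. We will require oligomer to decline with dose and the genotype difference to keep its sign across informative doses. Pairs that are both wholly oligomeric or wholly monomeric will be recorded as uninformative. Findings will be reported as reductant resistance, an indirect measure of crosslinking.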